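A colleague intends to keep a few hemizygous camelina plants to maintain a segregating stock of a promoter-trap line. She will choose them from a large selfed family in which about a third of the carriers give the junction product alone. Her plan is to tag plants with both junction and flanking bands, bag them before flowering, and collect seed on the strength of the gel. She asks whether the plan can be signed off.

The plan is sound. Gel scoring fails in a polyploid when flanking primers amplify a related locus in homozygotes, which then appear among the two-band plants and leave few or no junction-only carriers. In her family, junction-only plants make up about a third of carriers, just the share of homozygotes expected from selfing a hemizygote. The assay is already revealing them, so there is no need to sequence bands or change primers. She should record the two-band plants as hemizygous and bag them as proposed.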